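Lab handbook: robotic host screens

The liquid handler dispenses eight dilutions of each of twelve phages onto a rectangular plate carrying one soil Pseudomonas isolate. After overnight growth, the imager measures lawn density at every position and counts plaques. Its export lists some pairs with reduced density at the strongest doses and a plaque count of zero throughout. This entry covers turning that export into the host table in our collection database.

1. Inspect the images and label pairs as plaques, zone only, or no effect. Enter zone-only pairs as undetermined. A phage may produce progeny yet spread too slowly to form anything the camera can count.
2. For each such pair, infect exponential broth culture at about 0.1 phage per cell and measure the starting titre. This dose limits lysis from without and makes progeny easier to detect.
3. Include phage in medium alone to track drift, phage with its propagation strain to confirm activity, and uninfected isolate to reveal resident phages.
4. Shake for 24 hours at the isolate's growth temperature, allowing repeated infection cycles.
5. Remove the cells and titrate on the propagation strain, because progeny can form plaques there.
6. Calculate log10(final titre / starting titre) for at least two independent runs in duplicate. Require a reproducible rise beyond titration error and drift, since thinning can also come from enzymes or bacteriocins. Repeat borderline pairs.
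7. Enter positives as hosts, annotated "amplified in broth without forming plaques", so users know the evidence. Mark the others "no amplification detected under these conditions".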